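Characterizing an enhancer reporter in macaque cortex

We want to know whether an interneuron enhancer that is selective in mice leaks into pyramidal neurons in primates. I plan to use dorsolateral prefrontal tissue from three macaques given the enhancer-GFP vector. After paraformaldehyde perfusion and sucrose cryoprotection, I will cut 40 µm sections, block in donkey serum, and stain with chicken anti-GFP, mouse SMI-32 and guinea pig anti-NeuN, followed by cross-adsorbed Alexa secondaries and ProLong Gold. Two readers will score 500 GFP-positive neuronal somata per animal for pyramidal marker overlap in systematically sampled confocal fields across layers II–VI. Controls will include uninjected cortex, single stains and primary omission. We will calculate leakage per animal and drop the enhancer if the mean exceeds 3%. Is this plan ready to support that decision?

A 3% cutoff means about 15 cells out of 500, so we need to look closely at what makes a cell count as pyramidal. Aldehyde fixation adds background, and macaque lipofuscin glows across channels, which could mimic double labelling. However, it is granular, and uninjected cortex and primary omission should reveal it. Cross-adsorbed secondaries and single stains address cross-reaction and bleed-through, while confocal sectioning separates overlapping somata. Sucrose, donkey serum and the mountant pose no obvious special threat.

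SMI-32 is harder to dismiss. It recognises nonphosphorylated neurofilament, so it selects cells by their cytoskeleton. In macaque prefrontal cortex it strongly labels a subset of pyramidal neurons, mainly larger ones in layers III and V, while many smaller ones stain weakly or not at all. A GFP-positive pyramidal cell lacking that epitope would enter our denominator and be scored as correctly targeted. As a rough illustration, if the antibody detects a third of the affected pyramidal cells, true leakage of 6% reads as 2%, and we keep an enhancer we should drop.

Sampling every layer cannot recover unstained cells, and NeuN does not distinguish excitatory from inhibitory neurons. All our controls could look perfect because the antibody is binding exactly what it should. Nor can we apply a simple correction factor, since the enhancer may favour particular pyramidal subtypes. Some parvalbumin interneurons can also carry this neurofilament, so even a high overlap could mislead.

I am quite sure the plan risks the wrong decision as written, most likely by understating leakage. I would make one change, replacing SMI-32 with a broad excitatory readout, namely in situ hybridisation for SLC17A7, which encodes VGLUT1, combined with GFP and NeuN immunostaining. In setting that up, we confirm that both antigens survive the pretreatment and that the probe reaches the full depth we score. We can then apply the 3% rule to the fraction of GFP-positive neurons expressing SLC17A7, keeping the same animals and sampling scheme.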